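When recognition depends on one feature, members of a population that lack it are subtracted from the total unnoticed.

Papillomavirus integration offers an example. It is inferred when PCR signal from a short viral region falls, which happens only if the disruption touches that region. Viruses broken elsewhere pass as intact, so better assays cover much more of the genome.

Germ cell counts in hybrid fruit flies offer another. The usual antibody recognises one parent's form of the marker Vasa, while early cells may detectably express only the other's. Occupied tissue looks vacant until a broader antibody is used. Both remedies widen what can be recognised.

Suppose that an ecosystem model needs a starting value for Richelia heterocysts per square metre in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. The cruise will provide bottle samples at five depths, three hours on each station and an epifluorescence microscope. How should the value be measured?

The conventional count of orange trichomes on filters is as narrow as the short PCR target, and its apparently empty diatoms would correspond to the vacant ovaries. The model could start with almost none of a major symbiosis.

Here Richelia can fluoresce red and remain unseen on filters in hosts that are over 99% occupied. Accepting another colour is not enough, because the membrane also obscures it, so the preparation must change too. Count hosts on filters at each depth. From a gentle tow, count living cells on glass, crush them slightly, and identify trichomes by their terminal heterocysts. Multiply hosts per litre by prevalence and by heterocysts per positive host. Convert to cubic metres and integrate over depth, stating the assumption that the tow's ratios apply throughout.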